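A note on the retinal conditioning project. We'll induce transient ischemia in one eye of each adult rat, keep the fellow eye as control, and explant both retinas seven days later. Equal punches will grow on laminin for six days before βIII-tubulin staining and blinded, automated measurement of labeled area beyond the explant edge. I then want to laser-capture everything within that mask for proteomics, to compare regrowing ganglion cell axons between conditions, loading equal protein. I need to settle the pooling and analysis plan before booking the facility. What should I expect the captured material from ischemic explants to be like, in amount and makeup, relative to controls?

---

Should ischemia give more outgrowth or less? Prior injury can prime surviving ganglion cells to regrow. Ischemia also kills ganglion cells, so equal punches will not hold equal numbers of them. The balance depends on severity. I cannot confidently predict more axons.

Could the fellow eye blur the comparison? It may react a little, but that should be small beside direct ischemia. Blinding and automation deal with observer bias. Do they establish what is inside the mask? No, and that is my main concern.

What else leaves a retinal explant? Müller glia, astrocytes and microglia can migrate onto the substrate. Seven days after ischemia, they should already be reactive. I would expect them to emerge earlier and in greater numbers. Would βIII-tubulin exclude them? It is a good ganglion cell marker in intact retina, but I trust it less in cultured reactive cells. More importantly, axons often grow over glia. The laser collects whatever lies beneath the labeled fibers, even with perfectly specific staining. A few cell bodies can contribute more protein than many thin axons.

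Does equal loading fix that? No, it equalizes total protein while preserving the mixture. Extra glial protein would dilute axonal proteins and make them seem reduced. Pooling would preserve that bias too.

My expectation is that ischemic captures will contain as much or more total material, with a larger nonaxonal share. I would look for more GFAP, vimentin, histones and ribosomal proteins. I am fairly confident about the shift in makeup and much less sure about amount. Before booking, pilot nuclear and glial counterstains, and restrict capture to axon stretches free of other cells. Use that cleaned yield from the poorer condition to size the pools, keeping the same rats in each ischemic and control pair.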